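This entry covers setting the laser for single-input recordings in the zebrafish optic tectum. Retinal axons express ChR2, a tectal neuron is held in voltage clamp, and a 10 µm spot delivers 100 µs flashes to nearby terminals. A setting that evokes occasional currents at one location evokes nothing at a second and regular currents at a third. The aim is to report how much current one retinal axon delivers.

Measure a recruitment curve at every terminal, and take amplitudes only from its plateau. Raise energy (power × duration) from below threshold, with 80–100 trials per level, searching at least 10 ms after each flash. Plot failure rate, success amplitude, latency and jitter (the SD of latency). Use the lowest energy at which amplitude and failures have leveled off and timing is tight. Sites can differ twentyfold in the energy they need.

Do not settle for 50% failures. Weak light may depolarize a terminal so slowly that it releases only about one vesicle. Successes are then late, jittery and miniature-sized, around 40% of the unitary current.

Rely on the small spot to isolate the axon. At working energy, move it in 2 µm steps and confirm that responses vanish within about one diameter. Extra energy widens the activated area, and another amplitude step beyond the plateau suggests a second axon. Confirm TTX block, and compare with miniature and electrically evoked currents.

Evidence for the weak responses comes from one cerebellar synapse type, and findings elsewhere are mixed, so let your curves show whether tectal inputs behave this way.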